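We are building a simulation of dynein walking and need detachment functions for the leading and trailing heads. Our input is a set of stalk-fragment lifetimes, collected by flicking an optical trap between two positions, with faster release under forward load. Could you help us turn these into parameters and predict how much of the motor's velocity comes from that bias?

Validate the bias first, because your predicted velocity inherits it. Abrupt trap movements can generate asymmetry that gentle loading lacks, although the evidence covers only one fragment. Remeasure your preparation with stage ramps of 5–6 pN/s, retaining attachments that begin at zero force. For each direction, use k(F) = r(F)p(F)/S(F), where r is measured loading rate, p is rupture-force density and S is survival. If these curves match your current rates, fit both datasets. Otherwise, build the baseline model from the ramps and label the original bias protocol dependent.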